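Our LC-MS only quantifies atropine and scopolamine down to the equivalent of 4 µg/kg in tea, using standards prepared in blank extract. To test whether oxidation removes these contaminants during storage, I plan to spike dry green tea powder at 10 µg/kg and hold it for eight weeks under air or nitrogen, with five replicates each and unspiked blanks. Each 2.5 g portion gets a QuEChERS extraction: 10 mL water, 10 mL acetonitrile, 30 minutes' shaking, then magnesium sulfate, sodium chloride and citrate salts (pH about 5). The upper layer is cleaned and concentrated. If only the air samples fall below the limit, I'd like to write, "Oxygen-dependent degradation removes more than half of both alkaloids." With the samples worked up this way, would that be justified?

The claim rests on a fall from 10 to below 4 µg/kg, which looks like a loss of more than 60%. That holds only if the alkaloid remaining in the tea reaches the instrument.

During storage, the alkaloids could oxidize, hydrolyse or bind to the powder. The nitrogen samples account for oxygen-independent losses, provided moisture and temperature match, and the unspiked blanks reveal any native contamination. Water and acetonitrile with 30 minutes' shaking should then dissolve much of what remains.

The salts next split that liquid into two layers. Atropine has a pKa near 10 and scopolamine near 7.6, so both are more than 99% protonated at pH 5. The wet acetonitrile layer can carry some charged alkaloid, but a substantial share may remain in the discarded aqueous layer, and cleanup may remove more. Standards prepared in blank extract correct for ion suppression, but they never pass through these steps and cannot correct for such losses.

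Could this change the conclusion? If recovery were 50%, an undegraded sample would read 5 µg/kg. A loss of just 25% under air would give 3.75 µg/kg. Only the air samples would fall below the limit, exactly as envisaged, although three quarters of the alkaloid remained. Equal recovery in both groups does not prevent this, and five replicates would simply reproduce it. Actual recovery may be better, but it has not been established. A result below 4 demonstrates a reduction of more than half only if the nitrogen samples read at least 8 µg/kg, with some margin for uncertainty.

The sentence is therefore not justified by that pattern alone. I recommend raising the spike to about 100 µg/kg, so that a halving remains quantifiable even with poor recovery, and confirming this beforehand by taking freshly spiked powder through the whole workup. Then calculate the oxygen-dependent loss of each alkaloid from its measured air-to-nitrogen ratio, and claim "more than half" at that spike level only if both confidence intervals support it.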